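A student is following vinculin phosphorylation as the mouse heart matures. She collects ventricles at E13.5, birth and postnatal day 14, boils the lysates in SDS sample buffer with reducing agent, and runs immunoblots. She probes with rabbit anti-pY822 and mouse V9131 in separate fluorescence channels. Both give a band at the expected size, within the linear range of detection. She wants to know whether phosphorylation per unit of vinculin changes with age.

Divide each background-subtracted pY822 band by the background-subtracted V9131 band in the same lane.

**Question 1. When would V9131 be a misleading reference for pY822?**

It misleads in fixed sections of developing mouse heart. There it stains adhesions but fails to label the cytoplasmic puncta that hold most of the pY822 signal, so the two channels report different pools. The suggested explanation, still unproven, is that the phosphorylated protein adopts a shape that hides the epitope.

**Question 2. Does that concern affect her samples?**

No. Boiling in SDS unfolds vinculin and separates it from its binding partners, so epitopes are no longer concealed as they might be in tissue. Cytoplasmic and adhesion vinculin run together, and the total band is an appropriate denominator. Ordinary normalization is all she needs.

**Question 3. How should she compare the ages?**

She should divide each ratio by the mean E13.5 ratio on that blot and compare independent biological replicates. A decline with age is expected. The values express relative phosphorylation, since two antibodies give different amounts of signal per molecule.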